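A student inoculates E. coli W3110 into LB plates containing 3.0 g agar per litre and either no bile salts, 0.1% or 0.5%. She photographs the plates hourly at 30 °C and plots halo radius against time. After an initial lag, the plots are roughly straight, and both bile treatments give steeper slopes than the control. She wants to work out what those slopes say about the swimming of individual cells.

A halo advances as cells multiply and swim through the pores of a gel. Its expansion rate can therefore be written as

R = f(M, G, A),

where M is swimming behaviour, G is growth and A is the resistance of the agar. A change in R identifies a change in M only if G and A stay fixed.

Weighing out equal agar appears to fix A. However, bile salts can soften 0.3% agar even at 0.1%, and lower resistance should raise R. Steeper slopes are thus compatible with better, unchanged or somewhat poorer swimming. Growth curves address only G, and non-motile cells may stay put in either gel. The evidence for softening is qualitative and limited to one preparation, so A cannot be corrected by calculation. That leaves three experimental routes.

**Remove A.** Grow and keep cells in broth with or without bile, film them, and compare motile fraction and speed, calculated as path length divided by time. Exposure continues without any gel, so this result deserves the most weight.

**Make A identical.** Grow cells to mid-log phase with or without bile, wash gently, immediately inoculate identical bile-free plates and measure early. Because cells may recover once bile is gone, a null result cannot exclude an effect during exposure.

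**Estimate A.** Pour bile plates at 3.0, 3.5, 4.0 and 4.5 g agar per litre. On uninoculated gels at 30 °C, measure how far identical small beads sink in a fixed time. For each bile dose, choose the closest match to bile-free 0.3% agar. Never match by halo size, since that forces R to be equal. Firmness does not fully describe pore structure, so also assay neighbouring concentrations with and without bile.

Finally, plot R against firmness. If the media share one curve, softening could account for the slopes. Separation at comparable firmness supports a change in M, especially when growth is similar and the films agree. The original plates alone establish only faster spreading.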